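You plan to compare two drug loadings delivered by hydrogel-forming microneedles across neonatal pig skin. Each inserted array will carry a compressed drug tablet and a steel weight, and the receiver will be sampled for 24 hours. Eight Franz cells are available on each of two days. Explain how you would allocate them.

Model answer: The allocation is only useful if arrays held by a loose weight stay in place. Objects secured well enough during assembly can shift when liquid is introduced around them. Under a liquid reservoir, weighted arrays can leave the skin before swelling and give empty replicates, which is why that arrangement needs a clamped grid over a spacer.

This reservoir is a tablet, however, so the donor is never flooded, and a conventional weight is suitable for solid reservoirs.

Keep the weights. On each day, run three arrays at each loading and one needle-free control for each. Spread skin from each animal evenly between loadings, randomise cell positions, and compare cumulative delivery with day as a block.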